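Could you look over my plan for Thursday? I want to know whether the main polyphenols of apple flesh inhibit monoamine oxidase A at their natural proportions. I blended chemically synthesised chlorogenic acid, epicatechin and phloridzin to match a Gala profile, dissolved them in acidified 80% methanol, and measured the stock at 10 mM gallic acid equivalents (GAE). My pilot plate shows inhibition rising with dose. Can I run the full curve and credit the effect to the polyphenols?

Yes. That attribution becomes risky when the stock is extracted from apple flesh, because thaumatin-like protein survives acidified methanol and centrifugation, and the protein fraction itself inhibits monoamine oxidase A. Your stock was assembled from synthetic compounds, so it contains no fruit protein to look for or remove.

Run about eight dilutions in triplicate, keeping methanol and pH constant across wells. Include solvent controls, a known inhibitor and a check that the blend does not disturb the detection signal. Fit the IC50 and report it in GAE, along with the blend's composition.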